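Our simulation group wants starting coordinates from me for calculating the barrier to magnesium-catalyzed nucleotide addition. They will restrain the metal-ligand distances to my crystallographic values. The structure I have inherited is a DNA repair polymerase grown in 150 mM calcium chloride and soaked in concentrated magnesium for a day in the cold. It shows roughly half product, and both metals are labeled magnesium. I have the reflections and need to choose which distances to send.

Those restraints could impose calcium geometry on magnesium, because site A may still be mostly calcium. Magnesium at B would not exclude that, and neither does product accumulated before freezing.

I will first refine A from 0.7 calcium and 0.3 magnesium, independently of B and product, with total occupancy at most one and ligand-like B-factors. That split is only a tentative guide, so I will vary it and inspect difference and anomalous maps. If calcium persists, I will withhold these distances and seek a magnesium structure grown without calcium for the calculation.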